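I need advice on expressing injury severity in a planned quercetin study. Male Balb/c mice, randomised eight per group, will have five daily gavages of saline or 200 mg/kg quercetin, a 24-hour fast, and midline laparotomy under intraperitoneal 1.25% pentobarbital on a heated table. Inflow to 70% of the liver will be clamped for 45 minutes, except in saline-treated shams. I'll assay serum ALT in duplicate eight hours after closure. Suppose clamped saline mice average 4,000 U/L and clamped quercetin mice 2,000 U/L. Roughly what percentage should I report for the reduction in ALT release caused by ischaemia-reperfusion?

The obvious figure is 50%, since mean ALT falls from 4,000 to 2,000 U/L.

Strictly, not all of that ALT comes from ischaemia-reperfusion. There is a resting level, and pentobarbital, laparotomy and handling the liver can add to it without any clamping. Your shams measure this background, so the reduction in the part caused by clamping is (4,000 − 2,000) / (4,000 − sham mean), assuming a similar background with quercetin.

As rough estimates, resting mouse ALT is 20–60 U/L, and after a clean sham operation you might see 50–200 U/L. A sham mean of 100 gives a reduction of 51%, and a mean of 200 gives 53%. To move the answer even to 60%, the shams would have to average nearly 670 U/L, which would suggest accidental liver damage during surgery. Anaesthesia and opening the abdomen release very little enzyme compared with 45 minutes of warm ischaemia, and both clamped groups undergo them equally.

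Give the three group means with their spread, and calculate a confidence interval for the reduction, averaging the duplicates so that each mouse contributes one value. Subtracting the sham mean will shift the estimate by only a few percentage points, well within the likely uncertainty with eight mice per group. The obvious reading holds, and you can report that quercetin reduced ALT release by about 50%.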